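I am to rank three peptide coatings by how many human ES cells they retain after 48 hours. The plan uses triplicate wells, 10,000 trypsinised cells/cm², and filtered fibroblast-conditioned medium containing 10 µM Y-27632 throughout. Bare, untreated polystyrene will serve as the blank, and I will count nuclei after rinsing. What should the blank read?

Stray fibroblasts won't inflate my counts, since filtering removes them. What bothers me is that the blank treats nonstickiness as a fixed property of a material. Adhesion also depends on what the liquid supplies and on the state of the cell, so a background ingredient can turn a negative control positive.

I have two such ingredients. The conditioned medium probably contributes attachment factors, and ROCK inhibition permits attachment, though nobody knows quite how. My blank will run high, and subtracting it could make a useful peptide look worthless.

So I expect attached, growing ES cells on the bare plastic, mostly separate because the inhibitor also weakens their myosin II-dependent junctions. In mTeSR with the same 10 µM dose, they fail to attach to that surface. I'll therefore run every coating and the blank in mTeSR plus inhibitor, add Matrigel as a positive control, and inspect the bare wells before ranking anything.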